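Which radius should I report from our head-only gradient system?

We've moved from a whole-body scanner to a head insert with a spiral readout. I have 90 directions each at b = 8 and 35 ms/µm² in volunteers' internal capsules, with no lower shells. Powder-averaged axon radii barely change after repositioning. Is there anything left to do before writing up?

Two strong shells contain two radius measurements, one in the spherical mean (SM) and one in the spherical variance (SV). On any hardware, they must coincide if one axonal compartment produces the signal. Each can survive repositioning beautifully while contradicting the other.

To get both, run a Rician spherical harmonic fit to sixth order. Divide the zeroth- and second-order norms by the b = 0 signal, giving SM and SV, and pool coherent fibers until SNR reaches roughly 100. Then use:

y = √b·SM or b^(3/2)·SV/(2bD∥ − 3)

r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀)

Enter your insert's gradient amplitudes G and pulse duration δ, with D₀ ≈ 2.5 µm²/ms. Lacking lower shells, sweep D∥ over 2.0–2.6 µm²/ms.

Test paired differences by segment against your repositioning scatter, and simulate your noise, which inflates weak SV. If a gap remains, publish both as effective MR radii. Although somas drop out of SV, glial processes can raise both values, generally SM faster. That explanation remains unproven in living tissue, and even agreement wouldn't establish axonal specificity.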